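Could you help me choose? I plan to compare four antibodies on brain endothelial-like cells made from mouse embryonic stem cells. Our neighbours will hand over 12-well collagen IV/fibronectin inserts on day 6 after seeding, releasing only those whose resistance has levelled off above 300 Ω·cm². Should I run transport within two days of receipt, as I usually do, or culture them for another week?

A two-day turnaround invites the question of whether a slow process is being cut short. Bone ceramics, for instance, can seem harmless to red cells after an hour yet burst many overnight, probably because they keep altering the liquid. That error needs something still to be changing when you measure. Freshly seeded, these mouse cells qualify, since they tighten for about a week, and early leakage blurs differences between antibodies.

Your two days, however, start after the tightening has finished. The inserts are released on their plateau, with a coating that supports a good barrier, and another week would take you beyond the recommended days 5–10. Keep your usual schedule. Continue daily feeding with retinoic acid, and run the four antibodies on day 7 or 8.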